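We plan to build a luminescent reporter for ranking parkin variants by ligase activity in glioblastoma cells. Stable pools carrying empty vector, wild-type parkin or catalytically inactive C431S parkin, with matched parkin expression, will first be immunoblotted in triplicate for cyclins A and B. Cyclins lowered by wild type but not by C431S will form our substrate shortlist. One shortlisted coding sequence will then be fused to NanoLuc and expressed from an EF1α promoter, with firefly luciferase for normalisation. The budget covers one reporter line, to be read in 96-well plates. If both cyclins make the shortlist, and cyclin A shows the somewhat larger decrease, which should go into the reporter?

Let's start with what the reporter can see. With EF1α driving a coding sequence, we lose the cyclin's own transcriptional control, so parkin has to change the fusion protein's turnover to give us a useful signal. Our blot, however, measures endogenous abundance, whatever sets it.

Matched expression and triplicates deal reasonably with dosage and blot noise, and C431S tells us that the decrease needs ligase activity. None of that tells us which protein parkin ubiquitinates.

Now suppose active parkin slows passage through G1 by acting on something else. Cyclins A and B are both scarce in G1, so both would fall with wild type and neither with C431S, exactly as observed. This is a serious possibility, because almost anything that holds cells in G1 lowers both, and their falling together is just what it predicts. Cyclin A's somewhat larger decrease then says little about which is the better substrate.

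Could the reporter work anyway? If the decrease is mainly transcriptional, our only line could be nearly flat. Both fusions would also retain their APC/C destruction signals, so we might see a response simply because more cells are in G1. We would then be ranking variants by an indirect growth effect, sensitive to confluence and not necessarily proportional to ligase activity. Firefly corrects for cell number and general expression, but not for phase-specific degradation.

With one line to spend, we need to distinguish these outcomes first. We can use the existing pools for a cycloheximide chase with cell-cycle phase matched, for example by holding them in S phase, when both cyclins are detectable and normally fairly stable. Faster loss with wild type than with C431S would show the behaviour our reporter needs.

We should therefore commit to neither cyclin yet, since the risk of building a cell-cycle reporter is substantial. We run the chase and take whichever shows clear parkin-dependent destabilisation, looking for another substrate if neither does.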